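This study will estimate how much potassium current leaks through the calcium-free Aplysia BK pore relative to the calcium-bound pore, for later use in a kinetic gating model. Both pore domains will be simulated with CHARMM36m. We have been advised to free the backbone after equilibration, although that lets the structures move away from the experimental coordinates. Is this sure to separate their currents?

With the backbone held, both pores conduct like open channels, and the kinetic model would inherit a leak ratio set by the restraints. Yes, for this pore and force field, release separates them. The calcium-free pore contracts a little, loses most of its cavity water and retains about a tenth of the current, while the open pore continues to conduct.

Each system will receive 50 ns of restrained equilibration and 200 ns of unrestrained relaxation without voltage. Production will comprise ten unrestrained replicas of at least 0.5 µs at 300 mV and 1 M potassium. Weakly repulsive dummy atoms, acting only on lipid tail carbons, will keep the cavities clear at all stages. Deviations near 0.2 nm RMSD will be accepted.

The leak ratio will be the mean calcium-free current divided by the mean open current, reported with replica uncertainty and cavity water counts. Because the intact channel may close differently, we will enter it in the kinetic model as a simulation estimate, calculated from unrestrained production alone.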